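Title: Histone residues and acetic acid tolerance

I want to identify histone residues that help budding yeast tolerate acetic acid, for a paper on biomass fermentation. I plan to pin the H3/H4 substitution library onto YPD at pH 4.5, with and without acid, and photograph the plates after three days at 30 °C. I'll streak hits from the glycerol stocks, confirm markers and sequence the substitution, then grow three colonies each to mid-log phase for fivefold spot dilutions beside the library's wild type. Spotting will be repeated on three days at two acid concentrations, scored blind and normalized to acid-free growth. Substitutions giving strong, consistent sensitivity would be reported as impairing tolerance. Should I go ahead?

Acetic acid enters yeast mainly in its undissociated form, and pH 4.5 lies just below its pKa, so the medium should impose the intended stress. Acid-free plates at the same pH separate that stress from acidity alone. General slow growth is addressed by normalization, while mid-log spot dilutions at two concentrations should remove most pinning and inoculum artefacts. The library's own wild type controls for its markers and engineered histone gene arrangement.

The harder question is whether a sensitive strain is sensitive because of its substitution. Retesting a stock establishes this only if the strain otherwise matches its parent, and histone mutants are unusually liable to differ. H3 and H4 support chromosome segregation and DNA repair, so some substitutions promote aneuploidy, changes in ploidy or secondary mutations, and poor growth selects for compensating changes during propagation. Such changes can themselves alter stress tolerance, including the energetically costly export of protons and acetate.

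The planned checks would not expose this. Three colonies from one glycerol stock will probably share any change acquired before freezing. They would carry the correct markers and histone sequence, and could give strong, consistent sensitivity on all three days even if an extra chromosome were responsible. Adding back a wild-type histone gene would be an ambiguous test, since it changes dosage and leaves mutant protein in the nucleosomes.

The screen should go ahead with one addition: rebuild each substitution intended for the paper in the fresh parental strain, and put two or three independent transformants through the same spotting assay beside a wild type made in parallel. Many hits may well be real, but the risk of misattributing some is substantial enough to justify this step. Sensitivity that recurs in the rebuilt strains can be assigned to the substitution with good confidence, whereas sensitivity confined to the library stock probably reflects its background.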